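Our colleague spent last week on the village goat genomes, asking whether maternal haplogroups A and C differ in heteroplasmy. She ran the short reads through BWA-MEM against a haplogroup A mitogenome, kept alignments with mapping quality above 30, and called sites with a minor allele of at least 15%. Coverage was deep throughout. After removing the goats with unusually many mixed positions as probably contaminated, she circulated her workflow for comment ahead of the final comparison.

The comparison should wait, because only the A goats were aligned to a close relative. A reference from another deep lineage can add many apparent heteroplasmies under exactly these settings. Expect C to look more heteroplasmic, and expect the contamination screen to have fallen hardest on it.

She should restore the discarded goats and confirm everyone's haplogroup on a coding-region tree. Next she needs a full-length sequence near the root of A and another near the root of C, without gaps, premature stops or suspicious runs of private or reverted variants. All goats should be run against each one under unchanged settings. A rank test of mixed and missing counts within each haplogroup will show whether it fares worse on the other's sequence. This check matters because the evidence for the effect is narrow and its size in goats cannot be assumed.

Above all, her final counts must come from A on A and C on C. She can then reassess outliers and show the comparison with and without them. Goats that remain extreme may indeed be contaminated.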